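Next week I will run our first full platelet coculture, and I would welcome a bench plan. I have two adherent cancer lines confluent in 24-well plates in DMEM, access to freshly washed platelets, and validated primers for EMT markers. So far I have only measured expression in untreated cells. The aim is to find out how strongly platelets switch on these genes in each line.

Build an EGTA titration into the first run. Simply mixing platelets into DMEM can understate induction, most likely because its calcium allows them to activate too soon.

Hold the platelets at room temperature at 2–4 × 10⁸/mL in PBS containing 0.2% disodium citrate and 1% BSA. Refeed each well with 220 µL of medium. Set up buffer, platelet and TGF-β (20 ng/mL) arms, each at 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA. With a final volume of 240 µL, 2 mM takes 4.8 µL of 100 mM stock. Put the EGTA in right before bringing platelets to 2 × 10⁷/mL, then rinse and lyse 18–20 hours later.

Your working dose is the one that boosts platelet-induced vimentin most without loosening cells or shifting the other arms. Matching the calcium at about 2 mM is only a lightly tested starting point, so verify it in both lines. Overshooting 3 mM can cost nearly the whole response. Finally, read each fold change against that line's untreated expression.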